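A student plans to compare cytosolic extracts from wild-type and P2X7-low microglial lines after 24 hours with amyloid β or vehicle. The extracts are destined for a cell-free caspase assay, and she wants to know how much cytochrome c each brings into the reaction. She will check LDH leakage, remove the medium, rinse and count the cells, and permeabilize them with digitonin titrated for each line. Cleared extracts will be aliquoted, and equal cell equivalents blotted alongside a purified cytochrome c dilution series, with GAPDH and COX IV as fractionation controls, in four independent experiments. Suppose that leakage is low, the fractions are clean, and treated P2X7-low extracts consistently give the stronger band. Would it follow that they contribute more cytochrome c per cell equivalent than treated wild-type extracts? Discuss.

It helps to be exact about the claim, which concerns how much cytochrome c is in each extract. That asks less of the experiment than a claim about how much was in the cytosol of the living cells, and the possible objections need weighing accordingly.

The most tempting objection is that digitonin might breach the mitochondrial outer membrane more readily in treated P2X7-low cells. COX IV sits in the inner membrane, so its absence would not exclude leakage of soluble proteins from the intermembrane space. Titrating for each line reduces this risk, although amyloid β could alter detergent sensitivity. Yet cytochrome c released during preparation still enters the caspase reaction. This possibility would change the explanation for the difference while leaving the difference intact.

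Another concern is selective loss. Wild-type cells might release cytochrome c into the medium, or detach and disappear in the rinse, leaving a misleadingly weak band. Low LDH leakage argues against extensive lysis, and counting after rinsing means that the denominator reflects the cells actually extracted. In any case, discarded material never reaches her assay. Likewise, the lines may differ in cell size or mitochondrial content, but these would be real reasons for a different contribution per cell equivalent.

The blot itself could mislead through saturation or uneven extraction. The purified dilution series lets her judge whether the bands lie in a usable range, and GAPDH reports on cytosol recovery. Saturation would generally compress a difference rather than reverse it. Because she blots aliquots of the same cleared extracts, the measurement represents what she will add.

On the stated results, I am confident that it does follow: treated P2X7-low extracts contribute more cytochrome c per cell equivalent than treated wild-type extracts, and she can proceed as planned. The risk lies only in stretching that reading, since this comparison alone would not establish greater release in intact cells, a causal role for P2X7, or stronger caspase activation in the reaction.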